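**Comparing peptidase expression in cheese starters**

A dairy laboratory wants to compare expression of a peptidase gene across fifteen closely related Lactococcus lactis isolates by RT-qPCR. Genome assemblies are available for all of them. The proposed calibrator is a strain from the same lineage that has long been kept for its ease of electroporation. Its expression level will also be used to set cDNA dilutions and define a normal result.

Easy electroporation is a reason to examine a calibrator closely. The strain may lack a restriction-modification system that its relatives carry. Since these systems methylate the chromosome as well as destroying foreign DNA, a convenient strain can be an expression outlier despite close kinship. BM110, a group B Streptococcus strain, has low nanR expression for this reason.

Begin by comparing intact restriction-modification genes, including those on plasmids, across all the strains. Where carriage differs, confirm activity with an enzyme blocked by the relevant methylation or by methylation-aware sequencing. Look for the recognition motif immediately upstream of the peptidase gene.

Before fixing dilutions, titrate cDNA from one carrier and one noncarrier. At full efficiency, an F-fold increase lowers Cq by log2(F) cycles. Include both controls on each plate and compare normalized expression by carriage, treating isolates as replicates.

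The streptococcal effect does not predict the outcome here. Methylation may raise or lower expression, and often does neither. If the calibrator and isolates share the same active systems, this bias is absent.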